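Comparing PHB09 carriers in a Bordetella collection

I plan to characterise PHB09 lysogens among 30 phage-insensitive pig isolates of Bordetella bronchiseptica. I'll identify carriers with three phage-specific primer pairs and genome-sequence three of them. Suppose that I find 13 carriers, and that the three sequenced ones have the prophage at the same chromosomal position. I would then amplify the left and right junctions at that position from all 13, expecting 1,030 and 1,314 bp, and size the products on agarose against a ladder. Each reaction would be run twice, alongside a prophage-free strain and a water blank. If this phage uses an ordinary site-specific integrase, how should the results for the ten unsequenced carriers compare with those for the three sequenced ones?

A site-specific integrase recombines one attachment site on the phage, attP, with a preferred site on the chromosome, attB. The crossover occurs within a short core sequence and fixes the orientation of the prophage, so independent integration events produce the same left and right junctions. Three genomes with the prophage at one position fit this mechanism. B. bronchiseptica also has little sequence diversity, particularly among pig isolates, so the site and the flanking primer targets should be conserved in your other carriers.

Junction PCR only examines the position that its primers flank, so could it miss a copy elsewhere? It could, but that would only change your gel if a carrier had the prophage at another site and not at the usual one. Integration at secondary sites is generally rare when the preferred site is intact, and such a carrier would reveal itself by being positive with the three phage primer pairs and negative for both junctions. An additional copy elsewhere would leave both expected bands in place. Your three genomes also provide a look at the rest of the chromosome, so this possibility gives you no reason to alter the prediction or the design.

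The prophage-free strain should give neither product, because each reaction needs one primer to bind bacterial DNA and the other to bind adjacent phage DNA. The water blank should be empty, and the duplicate reactions should agree.

The ten unsequenced carriers should therefore look the same as the three sequenced ones, each giving a left junction band of about 1,030 bp and a right junction band of about 1,314 bp. That result would show that all 13 carry PHB09 at the same chromosomal site and in the same orientation.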